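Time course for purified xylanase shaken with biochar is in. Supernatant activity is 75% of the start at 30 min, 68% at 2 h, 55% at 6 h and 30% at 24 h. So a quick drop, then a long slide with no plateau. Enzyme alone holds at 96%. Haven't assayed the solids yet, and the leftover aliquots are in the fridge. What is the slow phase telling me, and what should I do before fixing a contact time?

The slow phase may be diffusion into pores after the outer surface fills, but it could also be inactivation of dissolved enzyme by alkalinity, leachates or shaking with the solid, none of which your control tests.

Check the pH of the saved aliquots, spin them and measure protein, using a char-only extract as the blank. Calculate loading from protein, since the 70% activity loss may overstate binding. Protein falling in step with activity supports uptake, provided nothing precipitates. If activity falls faster, incubate fresh enzyme in that extract. A loss there calls for prewashed char and stronger buffer. No loss suggests damage from shaking with the char, so try a slower speed and compare the solids' activity.

Then assay washed solids loaded for 0.5, 2, 6 and 24 hours, including a xylose spike because char can adsorb the product. Choose the shortest time giving nearly maximal activity per gram. If that levels off by two hours, longer contact adds nothing useful.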